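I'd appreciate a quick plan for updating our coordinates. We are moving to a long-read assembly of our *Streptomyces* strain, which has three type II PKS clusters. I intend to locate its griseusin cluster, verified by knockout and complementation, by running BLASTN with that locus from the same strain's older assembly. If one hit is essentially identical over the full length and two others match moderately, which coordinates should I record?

Use the top hit. Ranking can mislead when several *Streptomyces* clusters all match a reference only moderately, since the producer may then score lower on every core gene. Labs see different outcomes in that situation, so there you would check which cluster's expression accompanies production. Your query, however, is the verified locus's own sequence from the same strain, and a full-length, essentially identical match is simply that locus. Run BLASTN as intended, make sure the alignment covers both ends, and record its contig, start, end and strand.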